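What does a negative result exclude? Cells can lose all antithrombin binding yet keep most of the 3-O-sulfate on their heparan sulfate chains, because that protein recognises only some of the motifs containing it. Other structures need measuring directly.

Similarly, detergent agarose gels may show no difference between vesicle preparations that differ markedly in small protein assemblies, which these gels destroy or resolve poorly. In both cases, the negative applies only to the forms within the method's reach.

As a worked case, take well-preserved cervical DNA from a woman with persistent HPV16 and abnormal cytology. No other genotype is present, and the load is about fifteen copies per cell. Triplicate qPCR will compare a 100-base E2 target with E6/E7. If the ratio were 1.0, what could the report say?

It could say “no E2 disruption detected”. The target resembles antithrombin's motif or the gel's resistant aggregates in representing only part of what is sought. Integration that opens the circle elsewhere leaves it amplifiable, so “episomal” would be wrong for about one in ten such specimens.

To say more, extend the reach, because a ratio responds only to interruptions inside an amplicon. Measure five tiles of 1–2 kb spanning E1 through L1, each against its own standard curve, and divide by E6/E7. Any tile at or below 0.9, with intact controls above that, supports integration. If all five are higher, report “presumed episomal”, as complete tandem copies can still escape detection.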